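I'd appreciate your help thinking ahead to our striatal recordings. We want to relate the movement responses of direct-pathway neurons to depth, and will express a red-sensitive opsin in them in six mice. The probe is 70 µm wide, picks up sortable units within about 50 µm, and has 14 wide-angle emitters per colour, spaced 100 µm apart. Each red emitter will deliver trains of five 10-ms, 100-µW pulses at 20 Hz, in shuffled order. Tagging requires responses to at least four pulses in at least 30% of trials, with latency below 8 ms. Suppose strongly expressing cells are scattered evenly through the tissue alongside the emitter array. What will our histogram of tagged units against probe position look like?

My first question is whether cells midway between emitters could be too dimly lit, leaving gaps every 100 µm. A recordable cell is at most 50 µm along the shank from an emitter and about 50 µm out, so even allowing for probe width, it lies within roughly 70–80 µm of a source. Spreading 100 µW over a hemisphere of that radius gives roughly 2–3 mW/mm². The real beam is uneven, but wide-angle emission, scattering and the neuron's own dendritic spread smooth out the dim spots.

For gaps to appear, that light would have to fall below what a cell needs to spike within 8 ms. Direct-pathway neurons rest very negative and need substantial current, but a few mW/mm² should generally suffice with strong expression of a sensitive red opsin. Midpoint cells also have two neighbouring emitters that could tag them. I might see slightly longer latencies there, but little loss of yield.

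I also wonder whether responses would fade across the 20-Hz train. Requiring four of five pulses in only 30% of trials is forgiving, and any fading should cost cells at all depths.

I therefore expect an approximately flat histogram across the roughly 1.3 mm emitter span, with counting noise, no appreciable 100-µm periodicity, and a decline beyond the end emitters. I would count each unit once at its waveform-estimated position, since many will respond to several emitters, and divide by all sorted units per bin to allow for uneven recording yield. The depth comparison can go ahead.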